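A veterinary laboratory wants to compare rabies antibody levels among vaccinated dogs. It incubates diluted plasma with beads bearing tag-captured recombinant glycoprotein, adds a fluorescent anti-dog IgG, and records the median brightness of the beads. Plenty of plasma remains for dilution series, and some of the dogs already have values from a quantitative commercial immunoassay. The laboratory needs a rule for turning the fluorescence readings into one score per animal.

Begin with how a reading depends on reciprocal dilution d. After background is removed, a typical curve is

y = H / (1 + (d/E)^s),

where H is plateau height, E is the EC50 and s is the slope.

If antigen supply fixed H for every dog, additional antibody could only move E, and E would be the natural score. On beads, however, H can vary between plasmas by orders of magnitude. Multiplying y by any constant changes H and leaves E untouched. Ranking by E is thus blind to all of that variation and flatters dogs with low curves.

Two quantities retain it. When d is well below E, the denominator approaches one, so y ≈ H. A near-plateau reading therefore measures height directly. Alternatively, on the axis x = log d, the curve resembles a rounded step of height H ending at log E. For a range starting at d₀ and covering the whole descent,

area ≈ H × (log E − log d₀).

Height enters in full, whereas the midpoint enters only through its logarithm.

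The procedure follows from this.

1. Run weak through strong plasmas at eight fourfold dilutions from 1/25, mixing blank beads into each well.
2. Superimpose the unscaled curves to learn whether H varies. Keep E if H is common. Otherwise, preserve height and never constrain the fits to one top.
3. Integrate blank-subtracted signal over one fixed log-dilution interval.
4. Calculate log(antigen signal / blank signal) at a reproducible, near-maximal point. Start with 1/100, as less diluted plasma risks noise and prozone suppression.
5. Include a positive pool titration on all plates for drift and calibration.
6. Judge each score by Spearman correlation with the commercial assay, and plot it. Dilute further if strong samples meet a common ceiling. Adopt the single dilution if it matches the area's performance.

The algebra does not explain why H varies or make it proportional to concentration. Experimental support is limited, so the last step must establish that the ranking works on these beads.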